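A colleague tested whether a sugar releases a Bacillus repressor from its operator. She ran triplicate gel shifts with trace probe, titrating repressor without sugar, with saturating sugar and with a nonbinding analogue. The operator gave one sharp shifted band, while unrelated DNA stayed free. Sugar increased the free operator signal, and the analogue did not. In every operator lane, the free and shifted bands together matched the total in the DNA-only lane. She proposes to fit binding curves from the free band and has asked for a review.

Her analysis is appropriate, and she should go ahead. Free probe becomes misleading when protein drags DNA into aggregates and a ligand prevents that loss. In that case, some signal sits in the wells or never reaches the gel, and the free band can grow without any decline in soluble complex.

Here the two bands account for the whole input in every lane. There is no insoluble pool to supply extra probe, so whatever the free band gains, the complex has lost. The sharp shift and the unshifted unrelated DNA also support specific binding. Centrifugation tests and a second instrument are unnecessary.

She should calculate the fraction bound as 1 minus the free signal divided by the DNA-only signal. Provided the probe is well below Kd and a single site describes the curve, she can fit fraction bound = P/(Kd + P), where P is the repressor concentration. She should then report Kd with sugar divided by Kd without it. An increase clearly beyond the replicate scatter and any analogue effect supports her conclusion that the sugar weakens operator binding.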